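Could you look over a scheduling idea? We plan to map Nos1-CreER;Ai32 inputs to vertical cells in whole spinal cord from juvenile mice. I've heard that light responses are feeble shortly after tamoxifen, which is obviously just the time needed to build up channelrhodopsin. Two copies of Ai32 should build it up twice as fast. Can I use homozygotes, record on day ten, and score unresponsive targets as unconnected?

Accumulation is the probable explanation, but age may contribute, so you can't count on a second copy halving the wait. These neurons have tiny, subthreshold responses at one week and much larger currents at three.

Book the main experiment for about three weeks after tamoxifen. If you want to try day ten, patch labelled homozygous cells at that point and see whether your mapping flashes reliably evoke spikes. Make that check at three weeks too. Once the cells pass, map at 0.1 Hz and verify direct connections with tetrodotoxin plus 4-aminopyridine.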